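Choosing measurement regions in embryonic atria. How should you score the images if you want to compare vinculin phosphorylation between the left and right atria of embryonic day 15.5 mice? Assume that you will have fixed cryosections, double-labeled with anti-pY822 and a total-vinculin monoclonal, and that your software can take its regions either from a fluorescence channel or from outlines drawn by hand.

Draw regions around whole cells. In developing mouse heart, the monoclonal highlights adhesions, but pY822 mostly forms specks in the cytoplasm. Taking regions from the total-vinculin channel, or cleaning away specks that lack a match, deletes much of the specific signal. Establish specificity with homozygous Y822F hearts of the same age, stained and imaged identically, alongside single-stain and no-primary controls. Set your threshold from the negatives, then compare the atria by above-threshold pY822 intensity per cell area, counting cytoplasm and junctions alike.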